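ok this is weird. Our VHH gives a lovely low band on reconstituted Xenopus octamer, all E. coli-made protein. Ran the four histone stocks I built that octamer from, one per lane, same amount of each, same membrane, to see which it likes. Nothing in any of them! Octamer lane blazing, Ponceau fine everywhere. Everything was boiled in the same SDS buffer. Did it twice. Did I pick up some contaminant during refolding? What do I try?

My best bet is that your VHH recognises a histone pair, most likely H2A-H2B, and that the pair re-forms on the membrane. Boiling does take the octamer apart, but Xenopus H2A and H2B run almost on top of each other, so they land on the same patch of membrane and can probably refold together as the SDS washes away. In the single lanes, neither has its partner. VHHs often bind folded surfaces, so this fits better than a contaminant.

To test it, mix the original stocks directly in SDS buffer, with no refolding step. Run H2A plus H2B, H3 plus H4, all four together, the singles and your octamer, keeping each histone at the same amount, say 0.5 µg. Use the same gel and transfer conditions, since better separation could pull the partners apart. If a pair lights up, you have your partners and have ruled out anything acquired during refolding. If only the four-histone mix does, omit each histone in turn. Add the other four pairs if you have room, since H3 runs close by too. Mark the Ponceau bands in pencil so you can see exactly where the signal falls.

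If H2A plus H2B wins, load the two in the same well ten minutes or so apart, with the gel running in between, so that they end up separated. Losing the signal would show that they need to overlap. For an overlay, blot each alone, incubate strips with the soluble partner or buffer, wash and probe. Only strips given the partner should light up. Then confirm binding by ELISA, pull-down or gel filtration with refolded dimer, using the singles and H3-H4 tetramer for comparison. Keep the salt at 300 mM or so and include an unrelated VHH, because histones are sticky.

If only the refolded octamer works, even with the four-histone mix alongside, then look at the prep. Probe a lane of refolding buffer and your gel filtration fractions to see whether the signal tracks the octamer, and send the band for mass spec to look for a contaminant or a modification, such as carbamylation if it saw urea.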